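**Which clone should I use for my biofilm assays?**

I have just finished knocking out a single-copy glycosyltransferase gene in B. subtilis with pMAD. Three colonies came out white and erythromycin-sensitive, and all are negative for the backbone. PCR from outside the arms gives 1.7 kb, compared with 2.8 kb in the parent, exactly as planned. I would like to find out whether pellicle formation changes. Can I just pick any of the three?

**Best answer**

The natural move is to sequence one junction and proceed, but that examines only the original locus. Some pMAD clones pick up the target elsewhere, and an expressed copy could hide a pellicle defect. How often this happens is unknown, so test all three by PCR with two gene-specific primers inside the missing 1.1 kb. Include parental DNA, a water blank and an unrelated amplicon from each candidate. Choose clones with no internal band and sound controls. Restreak the others, retest with new DNA, and throw out any that remain positive.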